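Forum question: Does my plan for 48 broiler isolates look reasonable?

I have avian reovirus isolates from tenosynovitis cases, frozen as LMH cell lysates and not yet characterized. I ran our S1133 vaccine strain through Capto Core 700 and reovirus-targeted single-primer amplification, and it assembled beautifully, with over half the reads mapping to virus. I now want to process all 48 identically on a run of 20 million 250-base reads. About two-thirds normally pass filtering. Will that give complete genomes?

Best answer: Scaling up from a vaccine control is the usual approach, but a culture-adapted strain can greatly overstate the yield. Field isolates typically come out of that preparation at just 1–5% viral reads. Big host nucleic acids probably escape the resin, and the amplification picks them up.

Make rRNA depletion part of every prep. After two resin rounds and RNA extraction, hybridize DNA probes for chicken 18S, 28S and mitochondrial RNAs. Follow with RNase H, DNase I and a bead cleanup, and only then make cDNA and amplify. Most libraries should end up more than half viral.

For 200× depth, raw reads per isolate equal 200 × 23,500 / (read length × pass fraction × viral fraction). You have about 417,000 each. At 2% viral you would need 1.4 million, whereas a conservative 10% after depletion needs 280,000, which fits.

These yields come from limited experience, so try a few broiler isolates first and map them to chicken and virus. In the final assemblies, check coverage on all ten segments separately.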